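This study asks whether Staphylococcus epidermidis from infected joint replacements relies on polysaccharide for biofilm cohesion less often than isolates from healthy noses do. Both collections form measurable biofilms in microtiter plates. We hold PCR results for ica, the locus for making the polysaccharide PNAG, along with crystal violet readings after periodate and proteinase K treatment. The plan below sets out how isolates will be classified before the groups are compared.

**Primary outcome.** PNAG dependence will be defined by detachment with dispersin B, an enzyme that cleaves PNAG. Existing readings could undercount it, since PNAG-dependent biofilms can withstand periodate while responding to protease, even beside a successful positive control. Carriage of ica does not establish production.

**Measurements.** Parallel washed wells will receive dispersin B (20 µg/ml, 30°C, 30 minutes), proteinase K (100 µg/ml, 37°C, two hours) or matched buffers. Removal equals 100 × (1 − treated/control), using blank-corrected absorbances, and will be judged against replicate scatter and known PNAG-dependent and independent strains. An anti-PNAG dot blot will assess production.

**Categories.** Isolates responding to both enzymes are mixed and count toward PNAG dependence, together with those responding only to dispersin B. Those responding only to protease are PNAG-independent if blot-negative, and otherwise have PNAG with no demonstrated structural role. Isolates responding to neither remain unresolved.

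**Local check.** Laboratories differ, and some encounter no periodate resistance, so we will assume no error rate. We will rerun periodate concurrently and report how many blot-positive, dispersin-sensitive isolates it misses in each group.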